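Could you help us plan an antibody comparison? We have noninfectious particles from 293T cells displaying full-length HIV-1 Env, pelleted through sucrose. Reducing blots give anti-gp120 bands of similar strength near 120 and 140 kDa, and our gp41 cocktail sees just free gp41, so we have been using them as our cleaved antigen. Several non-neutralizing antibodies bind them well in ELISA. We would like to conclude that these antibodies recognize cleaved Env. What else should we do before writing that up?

First test the 140 kDa band with an antibody to the membrane-proximal external region (MPER), because it is probably uncleaved gp160. Precursor can run there, and a cocktail can miss it while staining free gp41 strongly. About half of your Env could be uncleaved, which might account for all the ELISA binding.

Check that your strain carries the 2F5 epitope, then probe a parallel blot at 2 µg/ml. Load Env-free particles and known gp160 in an amount comparable to your upper band. Specific staining of the upper band and none of the lower supports precursor, however faint it is. Disregard a blank if the gp160 control is also blank.

Next, denature and reduce an aliquot, digest it fully with PNGase F, and detect with anti-gp120. Two gp120 glycoforms should merge near 60 kDa, whereas precursor leaves an additional product near 90 kDa. Avoid Endo H, which can leave both near 90 kDa.

Then run lectin blots at about 2 µg/ml. GNA should favor an upper band with immature glycans. AAL often favors the lower band but may bind both. Treat these as supporting evidence.

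Once the bands are assigned, estimate cleavage as lower/(lower + upper) using unsaturated anti-gp120 signals with background removed. Leave anti-gp41 intensities out of it. Shedding, transfer and antibody binding make the figure rough.

If the checks support precursor, write that your antibodies bind a preparation containing cleaved and uncleaved Env. This ELISA cannot tell you which form they recognize, or whether it sits on particles or on vesicles that pellet with them.

The evidence for cocktails missing precursor is narrow and the cause is unknown, so your own controls matter. Weak MPER staining makes the assignment probable without proving it. Meanwhile, stop labeling the stock as cleaved antigen.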